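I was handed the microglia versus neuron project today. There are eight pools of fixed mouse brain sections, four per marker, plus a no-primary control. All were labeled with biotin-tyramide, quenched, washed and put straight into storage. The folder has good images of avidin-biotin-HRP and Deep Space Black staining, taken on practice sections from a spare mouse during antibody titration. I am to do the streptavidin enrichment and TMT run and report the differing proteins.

These measurements start with peroxidase fixing biotin onto proteins near the marker, and streptavidin later collects whatever carries that tag. The visual check uses the same biotin, covering it with avidin and leaving pigment nearby.

That raises a decision when an actual replicate has been used for the pictures. People tend to discard it and lose precision, although it remains usable after hot SDS lysis. In that event I would keep it and confirm that it matched its unstained partners.

Here, though, the pictures came from titration sections of a spare mouse. None of my eight pools met avidin or chromogen, and none is missing. I have no replicate to recover and no staining effect to estimate. The practice tissue was never part of the design, so it stays out.

I'll proceed normally, with separate lysis in 4% SDS buffer at 99 °C for an hour, matched inputs, reduction, alkylation, capture at 2% SDS and on-bead digestion. After randomizing channels and doing routine quality checks, I'll compare four against four.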